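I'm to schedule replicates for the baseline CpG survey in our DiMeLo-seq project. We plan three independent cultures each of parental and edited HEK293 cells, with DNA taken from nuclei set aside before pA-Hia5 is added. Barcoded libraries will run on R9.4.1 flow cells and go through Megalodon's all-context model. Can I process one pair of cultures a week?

Batch effects are the obvious worry, but each week includes both lines, so week and genotype won't be confounded.

This does resemble reading one mark while a second disturbs the same signal. A trained classifier can then falter, probably because the combination looks unfamiliar. On adenine-labelled reads, this model loses much of its CpG accuracy, and I would use Nanopolish or nanoHiMe for CpGs, with 6mA called separately in windows of about 50 bp.

That failure needs 6mA near the CpGs, though. These nuclei never meet the enzyme, and human DNA has negligible 6mA of its own. Megalodon calls CpGs well on such material, so it won't add that error to my replicates. I'll book three weeks, with one pair in each, and keep the all-context model for all six libraries.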